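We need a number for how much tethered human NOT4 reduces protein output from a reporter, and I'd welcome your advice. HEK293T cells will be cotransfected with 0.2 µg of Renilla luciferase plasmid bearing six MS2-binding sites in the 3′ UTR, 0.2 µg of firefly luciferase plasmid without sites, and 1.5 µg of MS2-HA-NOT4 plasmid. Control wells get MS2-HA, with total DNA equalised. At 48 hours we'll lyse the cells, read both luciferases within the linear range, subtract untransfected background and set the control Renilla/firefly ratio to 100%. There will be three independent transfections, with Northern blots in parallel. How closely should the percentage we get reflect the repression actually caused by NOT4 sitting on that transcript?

I start with what the ratio cancels. Both reporters enter largely the same cells, so differences in transfection, cell number and lysis mostly divide out. The MS2-HA control also accounts for the hairpins and for coat protein occupying them. What remains is the effect of adding NOT4 to that protein.

Could NOT4 act without being tethered? At 1.5 µg of plasmid it will be overexpressed, and it might bind other RNAs, disturb CCR4–NOT or burden translation. But a general effect would reach firefly too: if both outputs fell by 30%, the ratio would stay put. To mislead me, free NOT4 would have to discriminate substantially between the two reporters. A 10% selective effect would only turn a true 30% remaining into 27%, while faking the whole result would need a roughly threefold preference. I see nothing here to suggest that, whereas six high-affinity sites give a strong reason for preferential action on Renilla. A Renilla reporter without sites would document the specificity, but I would not expect it to change the number much.

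I also wonder whether some reporter escapes tethering, through cells lacking effector or luciferase made before NOT4 accumulates. That would understate repression. However, the effector plasmid is in 7.5-fold excess by mass over the reporter, cotransfected plasmids usually travel together, and most of the signal at 48 hours should come from protein made after the fusion is abundant. This should be minor unless repression is nearly complete.

I therefore expect the percentage to reflect tethered NOT4's repression closely, within ordinary transfection scatter. A normalised value of 25% would mean about 75% less protein output, or fourfold repression, under these conditions. The Northern blots will help apportion it: a matching fall in normalised Renilla mRNA points to decay, while a larger fall in luciferase suggests translational repression as well.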